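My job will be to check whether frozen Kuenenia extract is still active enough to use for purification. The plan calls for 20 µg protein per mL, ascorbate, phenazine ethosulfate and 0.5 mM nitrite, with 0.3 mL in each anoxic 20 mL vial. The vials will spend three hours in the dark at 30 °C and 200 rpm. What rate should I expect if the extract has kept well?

The reference for crude extract is about 0.7 nkat/mg, but before borrowing it I should ask whether I'm measuring the same way. This plan contains a handling step that looks like a harmless upgrade. Whenever a method is altered on the strength of a plausible story, any unforeseen cost gets blamed on the sample.

The alteration is the 200 rpm. I can see the thinking: headspace helps, probably because NO inhibits the reaction, so hurry the NO out. What is actually seen with Kuenenia is that shaken assays are slower than still ones. Damage at the liquid surface and uptake of trace oxygen are both untested guesses, and the sparse evidence gives me no correction factor. I should therefore expect a low reading, by an unknown margin, even from sound extract. I might blame the freezer and discard good material.

I'll keep the 20 mL vials and incubate without shaking, which I would restore only if a side-by-side test favoured it. Standing reactions can stay linear for four hours, so three is reasonable. Healthy extract should then consume roughly 50 µM nitrite per hour, or 150 µM overall. I'll sample hourly, subtract the enzyme-free blank, and divide the slope in µM/s by 0.02 mg/mL. That static rate is the one to set against 0.7 nkat/mg.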